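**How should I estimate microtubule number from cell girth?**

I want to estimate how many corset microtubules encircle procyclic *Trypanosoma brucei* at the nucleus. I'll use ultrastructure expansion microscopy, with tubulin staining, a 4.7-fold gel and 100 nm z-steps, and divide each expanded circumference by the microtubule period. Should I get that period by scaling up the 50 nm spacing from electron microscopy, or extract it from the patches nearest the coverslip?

**Best answer**

Scaling up takes a factor measured on one thing and applies it to something of different composition. Such transfers carry the first thing's properties into the answer, whether or not the second shares them.

RNA editing offers a comparison. Some enzymes that erase methyl marks work when guided to a spot well away from the mark, but one trimmed version can fail unless its guide covers it, possibly because it grips RNA weakly. The accepted reach belongs to the other constructs.

Your borrowed quantity is the gel's swelling, which predicts a 235 nm period. That happens to be too small, so you would count nearly 30% too many microtubules.

The expanded corset repeats at about 300 nm, an apparent sixfold enlargement, even when cell length and nicely round axonemes agree with the gel. Structures probably expand according to their makeup. The figure rests on limited sampling, so use your own patches. Take about ten, project only the corset planes, and search their Fourier transforms from roughly 190 to 470 nm. Check that the strongest band reconstructs the stripes, and divide your circumferences by that measured period.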